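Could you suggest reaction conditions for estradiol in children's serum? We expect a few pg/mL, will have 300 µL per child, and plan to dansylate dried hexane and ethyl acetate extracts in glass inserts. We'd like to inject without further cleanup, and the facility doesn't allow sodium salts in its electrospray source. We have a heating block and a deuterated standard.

Your facility's rule removes the usual carbonate buffer, so something else has to take over its work. In that position it's tempting to reach for the best-known catalyst, but a reputation earned in other reactions says little about yield in yours.

The familiar candidate here is DMAP, which gives about 70% as much dansyl estradiol as the buffer, and about 40% if you move to pyridine-3-sulfonyl chloride. It works with an activated aryl fluoride, so the choice really is specific to the reagent. Insufficient basicity may be the explanation, though nobody has established it. At your concentrations, the loss could leave the youngest children unquantifiable, and the deuterated standard wouldn't recover them.

Use quinuclidine, which performs as well as carbonate on the limited evidence available. Add dansyl chloride and the free base in acetonitrile to the dry extract, with enough base to neutralize the HCl formed, and heat at 60 °C for 15 minutes. Adjust base and time in replicate spiked extracts until the signal plateaus. Run a carbonate benchmark once, desalting both sets identically, and aim for equal absolute areas. For real samples, divert the early-eluting base to waste.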